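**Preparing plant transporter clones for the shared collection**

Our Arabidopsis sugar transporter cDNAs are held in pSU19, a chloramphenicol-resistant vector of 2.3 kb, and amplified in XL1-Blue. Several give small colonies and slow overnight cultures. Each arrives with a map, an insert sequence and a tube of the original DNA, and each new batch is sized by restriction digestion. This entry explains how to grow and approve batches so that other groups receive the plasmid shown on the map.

1. Select at about 10 µg/ml chloramphenicol from transformation to harvest. With burdensome inserts, the customary 25–40 µg/ml can enrich plasmids carrying this host's IS10 upstream of cat, probably because they confer greater resistance.
2. Plate untransformed cells alongside, since selection must still work. If they grow, use the smallest increase that stops them.
3. Reserve some original DNA and avoid serial culture, which gives altered plasmids time to spread.
4. Release the cDNA with enzymes lacking sites in IS10, and measure the vector fragment too. Insertion shifts it to 3.6 kb and leaves the cDNA untouched, so an insert-only check would approve a faulty batch.
5. Withhold batches with any enlarged backbone. Identify the addition by PCR and sequencing across the cat promoter, then regrow an unaffected clone at the low dose.
6. Test doubtful clones directly, because applying this precaution to transporters is an extrapolation. Dilute cultures 1:1000 daily for six days at 10 and 40 µg/ml, comparing daily digests with the original DNA and empty vector. Watch for deletions as well.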